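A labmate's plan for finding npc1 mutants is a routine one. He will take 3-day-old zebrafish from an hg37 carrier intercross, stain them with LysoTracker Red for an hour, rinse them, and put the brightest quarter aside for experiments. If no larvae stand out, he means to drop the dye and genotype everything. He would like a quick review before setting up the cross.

Picking the brightest larvae directly after staining works poorly, because mutants of this age are then only slightly brighter than siblings. He risks discarding a useful dye for having looked too soon. After a washout, the olfactory placodes stay strongly red in mutants and fade in siblings, and almost every larva selected by that feature is mutant.

He should keep his staining step, rinse three times, add 2 hours in dye-free egg water, and then set aside the larvae whose placodes are still bright, without forcing the number to a quarter.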